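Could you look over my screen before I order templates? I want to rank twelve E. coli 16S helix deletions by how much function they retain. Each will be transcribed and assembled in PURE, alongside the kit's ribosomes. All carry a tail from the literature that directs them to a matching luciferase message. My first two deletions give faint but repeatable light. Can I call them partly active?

Not yet, because kit ribosomes could supply that light. Published orthogonal sites behave inconsistently across labs, giving anything from nothing detectable to roughly a tenth of ordinary expression.

Omit the 16S template, subtract blanks, and calculate leak as light from your reporter divided by light from a normal Shine–Dalgarno (SD) reporter.

Should leak appear, one remedy is to give luciferase the complement of the standard strong SD and every mutant the complemented anti-SD. Leak may fall to background, near 2%, but verify that. Your mutants are free to translate other messages, provided kit ribosomes leave luciferase alone.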